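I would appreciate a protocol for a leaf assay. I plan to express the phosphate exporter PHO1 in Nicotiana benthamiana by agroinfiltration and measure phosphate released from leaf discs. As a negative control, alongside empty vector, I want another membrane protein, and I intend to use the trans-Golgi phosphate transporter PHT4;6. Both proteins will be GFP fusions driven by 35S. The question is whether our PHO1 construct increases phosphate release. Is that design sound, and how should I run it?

The design is sound. A strongly expressed Golgi transporter can be a poor negative control: ERD1A-GFP raises phosphate release in these very leaves, and in Arabidopsis its effect on flux has to be judged with native-promoter lines. Your control, however, is PHT4;6, whose overexpression leaves phosphate release from leaves unchanged. You can run the ordinary assay.

1. Infiltrate PHO1-GFP, PHT4;6-GFP and empty vector at the same bacterial density into separate patches of comparable leaves. Use several plants and rotate the positions, so that leaf age and position do not favor one construct.

2. After two or three days, confirm GFP fluorescence for both fusions. A negative control is informative only if its protein is present.

3. Cut equal discs, avoiding major veins and the syringe marks. Load them with labeled phosphate for the same length of time, and rinse them thoroughly to remove external label and the contents of cut cells.

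4. Float the discs on equal volumes of unlabeled medium and take samples at several times. Count the label left in the tissue at the end.

5. Divide the cumulative label released by the sum of released and remaining label. This allows for differences in loading. Treat each plant as one replicate.

6. Measure nitrate release from parallel discs. An increase in phosphate alone argues against general leakage. If both increase, look for tissue damage before interpreting the result.

7. Compare PHO1 with both controls. Expect PHT4;6 to sit near empty vector, which does not mean that it is inactive inside the cell.

Keep 35S for both fusions and proceed. If PHO1 discs release more phosphate than both controls while nitrate stays level, conclude that your construct increases phosphate release.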